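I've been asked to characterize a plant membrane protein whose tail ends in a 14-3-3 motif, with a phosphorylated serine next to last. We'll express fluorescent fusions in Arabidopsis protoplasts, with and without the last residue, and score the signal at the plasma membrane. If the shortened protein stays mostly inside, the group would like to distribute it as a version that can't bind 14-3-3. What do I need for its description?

A membrane signal like this comes at the end of a chain: a kinase phosphorylates the tail, 14-3-3 binds, and the protein travels. A break anywhere looks alike. In human TASK-3, the equivalent deletion impairs phosphorylation while leaving low micromolar binding to most isoforms. That isn't established for our protein, so I'll measure both.

I'll run parent, deletion and serine-to-alanine samples from protoplasts on one 75 µM Phostag gel, with and without phosphatase. Normal phosphorylation would point me toward binding, to 14-3-3 or to partners such as COPI. Poor phosphorylation would mean the images can't reveal affinity, and I'd compare both tails in a short reaction with a suitable kinase.

Either way, I'll titrate both labelled phosphopeptides at 10 nM with several Arabidopsis isoforms, from 1 nM to 100 µM, reading polarization against unphosphorylated controls.

If binding survives, I'll describe the deletion by its Kd values and distribute serine-to-alanine as the control. If none is measurable while the parent binds, I'll call it a knockout for those isoforms.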